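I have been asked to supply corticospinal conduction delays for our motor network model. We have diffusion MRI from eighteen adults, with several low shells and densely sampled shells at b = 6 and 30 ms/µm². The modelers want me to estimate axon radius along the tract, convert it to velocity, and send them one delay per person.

Velocity scales roughly with radius, so any glial contribution would make my delays too short. A rescan would simply reproduce that error. I first need radii from both the spherical mean (SM) and spherical variance (SV), which must match if one axonal compartment explains the signal.

I will fit sixth-order harmonics with a Rician likelihood, take the order-zero and order-two norms over the unweighted signal, and pool coherent segments to an SNR near 100.

For each shell, y is √b·SM or b^(3/2)·SV/(2bD∥ − 3). Then r⁴ = ln(y₁/y₂)/(κ₂ − κ₁), where κ = 7γ²G²δ/(48D₀), with gyromagnetic ratio γ, gradient amplitude G and pulse duration δ. I will use D₀ = 2.5 µm²/ms and fit parallel diffusivity D∥ from the low shells.

Next come paired differences per segment. If an offset survives plausible diffusivities and exceeds simulated noise bias, I cannot just choose SV. It cancels somas, but glial processes can inflate both radii, usually SM more. I would send both as effective MR radii and explain that neither supports purely axonal delays. Even agreement would not prove specificity.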